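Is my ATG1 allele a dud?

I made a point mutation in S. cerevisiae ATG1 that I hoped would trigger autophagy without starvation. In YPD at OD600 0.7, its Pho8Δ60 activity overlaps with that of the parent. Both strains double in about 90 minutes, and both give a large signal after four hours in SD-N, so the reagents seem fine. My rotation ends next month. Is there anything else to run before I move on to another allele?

Block division with 200 mM hydroxyurea and measure again before you abandon it. Your cells may be activating the reporter and outgrowing it.

With a 90-minute doubling time, the signal above background levels off at about 2.2 hours of production (doubling time divided by ln 2). Even a fifth of the starvation flux would yield only around a tenth of your SD-N increase. Having the parent grow equally fast does nothing to lift that small difference out of the background. Your SD-N samples have nearly stopped dividing, so they say little about sensitivity in YPD.

1. Maintain three or more cultures of each strain in log phase overnight at 30 °C. Add a set in synthetic medium if you can, as the method is best supported there.
2. Bring them to OD600 0.3, save a time-zero sample and divide each into three flasks.
3. Make fresh 2 M hydroxyurea in the same medium and add 10 mL per 90 mL in the first flask. Don't swap in rapamycin, which turns autophagy on.
4. Give the second flask plain medium and keep diluting it. Starve the third of nitrogen for four hours.
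5. Pellet 15–20 OD units from the first two at four and eight hours, logging OD to confirm slower growth with the drug.
6. Normalize to protein and compare the treated strains. You want the mutant to rise while the parent holds at baseline. If the parent rises, stress is confounding the test.

Back up a positive by blotting phospho-Sch9 (Thr737), which should persist under arrest and fall on starvation. Bulk autophagy should disappear in atg17Δ and survive in atg19Δ. Needing Atg11 would not make it selective. Autophagic bodies in electron micrographs of your untreated mutant in a pep4Δ background would show that the drug is dispensable.

This rests on one hyperactive Atg13 allele, and dilution is the likely explanation rather than a measured one. Treat the values as relative, since arrested cells keep enlarging. If yours stays flat under arrest, you have much better grounds to move on.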